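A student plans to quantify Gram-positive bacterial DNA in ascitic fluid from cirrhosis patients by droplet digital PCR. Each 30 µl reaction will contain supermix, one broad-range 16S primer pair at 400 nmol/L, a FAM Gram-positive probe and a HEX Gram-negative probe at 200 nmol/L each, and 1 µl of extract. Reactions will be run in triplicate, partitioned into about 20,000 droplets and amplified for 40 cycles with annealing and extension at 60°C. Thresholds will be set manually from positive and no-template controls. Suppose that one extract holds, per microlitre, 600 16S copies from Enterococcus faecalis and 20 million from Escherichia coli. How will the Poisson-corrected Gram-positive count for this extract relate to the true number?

I'll start with what each droplet contains. Six hundred enterococcal copies among about 20,000 droplets is at most 0.03 per droplet, which would normally be comfortable to count. But 20 million E. coli copies put roughly 600 to 1,000 in every droplet, depending on how much of the 30 µl is partitioned. Each enterococcal template therefore shares its droplet with hundreds of competitors.

That matters because the primers do more than amplify my target. The same pair amplifies E. coli, and separate probes do not give the two templates separate supplies of reagents. E. coli starts nine or ten doublings ahead and drives the droplet to plateau while the enterococcal product is still about a thousandth of the total. Even if all 400 nmol/L of primer became product, only around 0.5 nmol/L would be enterococcal, enough to cleave well under 1% of the FAM probe. Further cycles cannot recover this, because both templates stop amplifying together. Poisson correction assumes that any droplet containing a target turns positive, so it cannot repair the loss.

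Could something push the count upward instead? With HEX bright in every droplet, spectral spillover or slight cross-reaction of the FAM probe could lift the whole cloud across a threshold set on clean controls. Compensation and a specific probe should keep this modest, and any such positives would bear no relation to the enterococci.

I expect a severe undercount, probably zero or near background rather than 600 copies per microlitre, with HEX saturated. Dilution will not rescue it, since the roughly thousandfold dilution needed to relieve competition leaves less than one enterococcal copy per reaction. I would report the Gram-positive result as unquantifiable and repeat it in a separate reaction with Gram-positive-selective or Enterococcus-specific primers, checking recovery of 600 copies spiked into the same E. coli background.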